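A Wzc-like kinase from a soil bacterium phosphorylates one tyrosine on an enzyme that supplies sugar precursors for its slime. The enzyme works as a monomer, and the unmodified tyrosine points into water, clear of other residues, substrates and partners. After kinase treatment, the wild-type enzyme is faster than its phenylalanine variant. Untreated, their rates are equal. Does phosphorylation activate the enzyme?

This tyrosine's hydroxyl contacts only water. Write the measured rate difference as a sum:

Treated wild type − variant = effect of adding phosphate + effect of having the hydroxyl.

The last term matters when the hydroxyl holds subunits together, as it can in a kinase's own tail. Phenylalanine may then break the same contact as phosphate and imitate it. Here there is no such contact, and the equal untreated rates put that term at zero. The difference therefore measures phosphorylation, which activates the enzyme. Report the rates per amount of protein as usual.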